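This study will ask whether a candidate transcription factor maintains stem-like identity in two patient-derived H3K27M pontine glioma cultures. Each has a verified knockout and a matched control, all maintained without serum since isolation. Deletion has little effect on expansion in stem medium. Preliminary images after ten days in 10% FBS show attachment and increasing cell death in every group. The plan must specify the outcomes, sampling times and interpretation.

The preliminary images were taken while cells were still dying, before any regrowth would be expected. Controls may re-form floating spheres after two to three weeks of death, separating sharply from knockouts that initially looked the same. The primary outcome will therefore be floating spheres per flask after four to five weeks of continuous serum. A control pilot will fix the day for each line.

Because resistant cells are rare, each uncoated T25 will receive one million dissociated cells in DMEM/F-12 with 10% FBS, lacking B27 and growth factors. Matched cultures will remain in stem medium. In the absence of an optimized schedule, we will exchange half the medium twice weekly, return all floating cells, and avoid passaging. Flasks will be imaged weekly.

We will score ten random fields per flask in three independent experiments and compare genotypes within each experiment, using this formula:

Spheres per flask = mean spheres per field × flask area ÷ field area.

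RNA will be collected at baseline, day 3 and week 10. At week 10, spheres and adherent cells will be harvested separately and assayed for target protein, OLIG1 and FN1. Adherent controls can silence the target, so pooling fractions or aspirating the spheres could conceal a real difference.

At weeks eight to ten, each available fraction will be replated into stem medium and serum, with viability and sphere formation followed for about a month.

To address a pre-existing resistant subclone, we will repeat the assay on 10 to 20 cultures expanded from one to three cells each. Spheres in nearly all control cultures would support plasticity. A guide-resistant copy of the gene will test specificity, allowing for partial rescue.

Poor knockout growth in stem medium would raise general unfitness as an explanation. Evidence for this assay is limited to few lines, and we will declare it uninformative wherever controls remain sphere-free after a few months.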